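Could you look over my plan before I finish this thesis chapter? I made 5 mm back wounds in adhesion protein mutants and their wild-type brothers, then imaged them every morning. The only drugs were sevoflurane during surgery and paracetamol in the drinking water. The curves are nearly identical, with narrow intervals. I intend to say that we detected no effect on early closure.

Go ahead. I would hesitate if you had infiltrated the skin with bupivacaine, which can delay early healing and wipe out a genotype difference while leaving closure day intact. Reports on that conflict, so anyone using it should check against saline. Your mice had no local anaesthetic, so you need no extra arms.

Express areas as fractions of day 0, calculate each animal's area under the curve through day 5, and give the genotype difference with its confidence interval. State your conclusion for this strain and pain relief regimen.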